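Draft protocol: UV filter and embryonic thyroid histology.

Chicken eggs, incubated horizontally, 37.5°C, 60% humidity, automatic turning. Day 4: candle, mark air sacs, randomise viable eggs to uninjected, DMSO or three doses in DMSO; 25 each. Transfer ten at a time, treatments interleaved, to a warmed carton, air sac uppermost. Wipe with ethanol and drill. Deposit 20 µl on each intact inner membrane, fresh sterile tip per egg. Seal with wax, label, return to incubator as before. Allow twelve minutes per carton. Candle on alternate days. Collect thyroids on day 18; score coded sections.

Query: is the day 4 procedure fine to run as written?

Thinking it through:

The first concern is whether anything besides the UV filter could alter the thyroids or remove embryos before scoring. Twelve minutes in a warmed carton should cause little cooling, and interleaving spreads it across groups. Ethanol, fresh tips and wax make infection a small risk, while coded sections protect the scoring. Twenty microlitres of DMSO is also modest when averaged over a whole egg.

That average, however, assumes the solvent disperses before reaching the embryo, so the embryo's position matters. The yolk rotates to keep the embryo uppermost. During horizontal incubation it lies beneath the upper side of the shell, away from the air sac. Once the egg stands blunt end up, a day 4 embryo and its vessels can still float round to lie just below the air sac, and several minutes in the carton should allow this.

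The drop would then land almost directly over the embryo. An intact inner membrane offers little protection, because DMSO crosses it readily, and undiluted solvent can damage the delicate vessels and tissue beneath. The eggs remain upright through sealing and labelling, prolonging that contact. Resulting deaths could resemble compound toxicity, and a real thyroid effect could be lost among too few survivors. The vehicle group would reveal the problem, but only after the eggs had been spent.

I would therefore change the day 4 handling. Substantial solvent mortality is a likely enough risk to act on, although its size is uncertain. Keep the eggs horizontal while they wait, tilt each only briefly to deposit the dose, and seal it and lay it flat immediately, so that the embryo stays away from the drop. Before the main experiment, try this handling on a small DMSO group alongside uninjected eggs and confirm comparable survival over the next two days.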